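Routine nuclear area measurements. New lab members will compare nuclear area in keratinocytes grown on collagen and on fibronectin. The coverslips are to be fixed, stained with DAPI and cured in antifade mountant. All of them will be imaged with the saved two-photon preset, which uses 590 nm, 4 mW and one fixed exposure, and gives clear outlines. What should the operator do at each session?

1. Load the preset unchanged, so both coatings receive identical illumination.
2. Image each fresh field once, so earlier scans cannot dim the outlines.
3. Skip any comparison of powers. That belongs to planning a power increase, where a cubic rule exaggerates this preparation's fading: tripling within 2.5–10.5 mW speeds it roughly 3–9 times, not 27. Here the power never changes, so there is nothing to extrapolate.
4. Apply the same segmentation to both groups for consistency, and compare the areas obtained at 4 mW as usual.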